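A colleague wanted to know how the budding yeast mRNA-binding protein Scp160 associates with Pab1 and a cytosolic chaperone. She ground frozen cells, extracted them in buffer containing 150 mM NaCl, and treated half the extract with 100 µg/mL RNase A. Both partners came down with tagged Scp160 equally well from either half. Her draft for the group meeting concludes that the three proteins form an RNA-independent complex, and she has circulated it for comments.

The conclusion assumes that the enzyme could reach any bridging RNA. Some mRNA-protein particles survive this dose at 150 mM NaCl and become sensitive only when higher salt apparently opens them. That behavior is known from limited work in cultured cells, so she needs to check whether it applies to her yeast complex.

She should repeat the digestion at 150, 450 and 600 mM NaCl, with a mock digestion beside each. Saltier washes would be no substitute, since the RNA must be exposed while the enzyme is present. After identical pull-downs, she should normalize each partner to Scp160 and divide the digested value by the corresponding mock value, using about four separate cultures.

If the chaperone stays in the high-salt mock but leaves with RNase, its attachment depends on RNA. If it leaves both, that concentration is uninformative and she should try an intermediate one. Persistence everywhere would support a protein-mediated association without establishing direct binding. Persistent Pab1 also needs an RNase I digest, since its poly(A) binding site is a poor RNase A substrate.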